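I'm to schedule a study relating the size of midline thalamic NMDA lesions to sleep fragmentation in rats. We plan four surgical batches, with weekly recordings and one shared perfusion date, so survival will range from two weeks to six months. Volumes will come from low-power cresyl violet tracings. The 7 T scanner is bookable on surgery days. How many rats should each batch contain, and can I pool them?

Pooling assumes that my ruler reads the same at every lesion age. If a measurement partly reflects healing, though, equal injuries can look different simply because one is older, and extra replicates won't remove that bias.

Cresyl violet shows glia as well as neurons. Tracing it at low power can give about half the NeuN volume, and less months later, probably as gliosis subsides. My earliest batch would seem to have the smallest lesions, distorting the relation with sleep.

Could scans supply the sizes? The T2 signal can be clear and maximal at one hour, with little after vehicle, but it averages five times the final volume, and the ratio varies too much to correct. It can tell me which infusions failed.

Since other labs' results are mixed, I'll pilot scans against both stains at short and long survival, including vehicle rats. That should give me a cutoff, a failure rate and a variance for sizing batches. Then I'll book one-hour scans, replace failures promptly, and pool NeuN volumes if they prove stable with age.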